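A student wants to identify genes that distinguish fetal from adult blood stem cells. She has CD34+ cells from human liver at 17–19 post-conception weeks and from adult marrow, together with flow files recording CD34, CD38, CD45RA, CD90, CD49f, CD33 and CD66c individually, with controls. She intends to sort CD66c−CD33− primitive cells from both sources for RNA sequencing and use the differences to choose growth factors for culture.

**1. The customary design applies one lineage-negative gate to both tissues. Why could that distort her gene list?**

CD66c and CD33 cover a substantial part of the fetal liver CD34+ population, so positivity there does not establish commitment. Her gate could retain an unrepresentative remnant of fetal stem cells. Differences created by sorting would then look developmental and misdirect her choice of growth factors.

**2. How can she assess this before sequencing?**

For every donor, she should gate live CD34+CD38−CD45RA− singlets that coexpress CD90 and CD49f, then plot CD66c against CD33. Boundaries should come from fluorescence-minus-one controls on the matching tissue. The excluded fraction is 1 − (double-negative cells / all cells in that stem cell gate). She should also record intensity if staining is continuous. Existing evidence is too limited to supply this fraction for her.

**3. What should she collect?**

Unless exclusion is negligible, she should sort both sources on stem cell markers without excluding either antigen. Index sorting can preserve each cell's CD66c and CD33 levels for later analysis. Claims about commitment or engraftment would still require functional tests.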